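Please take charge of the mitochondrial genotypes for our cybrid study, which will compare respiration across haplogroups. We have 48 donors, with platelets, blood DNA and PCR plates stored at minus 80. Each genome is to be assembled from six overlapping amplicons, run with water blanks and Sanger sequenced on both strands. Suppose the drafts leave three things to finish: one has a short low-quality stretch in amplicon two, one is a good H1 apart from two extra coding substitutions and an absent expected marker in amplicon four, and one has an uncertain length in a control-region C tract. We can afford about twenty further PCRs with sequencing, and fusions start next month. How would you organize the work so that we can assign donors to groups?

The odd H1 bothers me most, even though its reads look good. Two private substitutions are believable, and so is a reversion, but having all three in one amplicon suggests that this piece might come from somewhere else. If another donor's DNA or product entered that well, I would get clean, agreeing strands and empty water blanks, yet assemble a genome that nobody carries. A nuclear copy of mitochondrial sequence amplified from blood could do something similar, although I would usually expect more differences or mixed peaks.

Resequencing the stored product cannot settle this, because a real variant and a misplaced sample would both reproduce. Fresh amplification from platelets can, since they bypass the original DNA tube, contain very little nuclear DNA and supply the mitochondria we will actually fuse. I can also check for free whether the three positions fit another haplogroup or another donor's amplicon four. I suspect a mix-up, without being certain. If two parts of this genome disagree, how do I know which part is the donor's? Five against one favors H1, but those are not independent votes if the five were set up from the same mistaken tube. Amplicon four could be the only correct piece. Repeating it alone would then reproduce the oddities and leave the donor in the wrong group, so both sides need fresh evidence.

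Six reactions and a blank are affordable, so I'll redo all six amplicons from a new platelet extract and assign the haplogroup from those reads alone. Unusual variants will count as real if the new genome reproduces them and fits a single lineage. I'll also compare any fragments that change with the other 47 drafts, holding back and retesting a possible swap partner with the spare reactions. The weak stretch in amplicon two gets one repeat, while the C tract stays unresolved because its length doesn't define our groups. The unaffected donors can be assigned straight away.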